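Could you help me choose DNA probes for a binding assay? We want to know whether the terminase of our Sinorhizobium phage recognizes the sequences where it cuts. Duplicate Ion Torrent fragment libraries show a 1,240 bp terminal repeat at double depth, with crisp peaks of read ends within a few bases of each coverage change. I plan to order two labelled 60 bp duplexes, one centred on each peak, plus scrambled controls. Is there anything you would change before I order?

Hold the order until you have located both ends on virion DNA. Your probes reach only 30 bp either side of each peak, and an Ion Torrent peak can lie about 75 bp inside the terminus. A probe could miss the cut site entirely, making a negative result misleading.

Your duplicates and coverage changes cannot exclude this, because all of them would shift together if the preparation lost terminal DNA.

1. Design two primers within the repeat, each pointing outward from 150–250 bp inside its peak.
2. Use them for Sanger sequencing on DNA purified from particles, and read well beyond the peaks.
3. In each trace, find where the intensity roughly halves and an untemplated A appears. The terminus is the base just before it.
4. Centre your duplexes on those positions and update the repeat length.

Check both ends, since a match at one does not vouch for the other. Avoid simply sliding the probes by 75 bp, as that offset is poorly established and may not apply here. For now, regard 1,240 bp as a likely minimum.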